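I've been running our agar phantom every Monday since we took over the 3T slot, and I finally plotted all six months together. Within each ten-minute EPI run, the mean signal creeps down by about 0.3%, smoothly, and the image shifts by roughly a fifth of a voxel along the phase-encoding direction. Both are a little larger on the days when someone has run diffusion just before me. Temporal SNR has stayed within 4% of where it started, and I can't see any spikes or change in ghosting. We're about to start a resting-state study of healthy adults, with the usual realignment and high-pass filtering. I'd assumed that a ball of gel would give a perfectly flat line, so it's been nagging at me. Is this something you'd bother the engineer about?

No, I wouldn't call the engineer. Those numbers describe a healthy 3T scanner, and even a ball of gel won't give a flat line.

EPI warms the gradients and nearby shim iron, which nudges the resonance frequency. Because EPI has so little bandwidth along the phase-encoding direction, a few hertz is enough to shift the image by a fifth of a voxel. A smooth 0.3% signal drift is also ordinary, and comfortably below the 1% or so often used as a rule of thumb. Diffusion works the gradients hard, so on those days you're starting with a system that is still settling thermally.

Realignment will take care of the shift, and your high-pass filter will remove the drift. Six months of steady temporal SNR, with no spikes or change in ghosting, is good reason to start the study as planned. Just note which sessions follow diffusion, and put rest first if your own protocol includes both.

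Keep up the Monday scans, and use these six months as your baseline, marking limits at about three standard deviations. I'd get in touch if you saw spikes, rising ghosting, abrupt steps within a run, or a sustained fall in temporal SNR of around 10%. An extra phantom run after any service or upgrade is worthwhile, since that's when things tend to change.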